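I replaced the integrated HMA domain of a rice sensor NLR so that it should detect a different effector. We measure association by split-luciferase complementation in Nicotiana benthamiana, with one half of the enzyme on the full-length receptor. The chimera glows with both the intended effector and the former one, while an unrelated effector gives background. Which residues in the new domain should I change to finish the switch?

Hold off on mutations and build a receptor lacking the integrated domain. Run it beside the parent and chimera with both effectors, confirming expression. Luciferase can reassemble when an effector sits elsewhere on the receptor, which an unrelated effector cannot reveal. Decide specificity by cell death with the helper NLR. If the former effector lights up the deletion, fails to bind the purified replacement domain and triggers no death, its association is unproductive and needs no redesign. The precedent comes from limited co-immunoprecipitation evidence, so let your deletion establish whether it applies.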